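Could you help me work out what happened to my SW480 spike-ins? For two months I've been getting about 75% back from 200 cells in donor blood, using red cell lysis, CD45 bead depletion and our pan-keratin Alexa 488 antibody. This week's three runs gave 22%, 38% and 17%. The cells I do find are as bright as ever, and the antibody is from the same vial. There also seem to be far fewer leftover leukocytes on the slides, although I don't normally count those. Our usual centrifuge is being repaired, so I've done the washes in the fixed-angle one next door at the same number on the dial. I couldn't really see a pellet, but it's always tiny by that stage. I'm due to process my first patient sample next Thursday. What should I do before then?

You're most likely losing cells in the borrowed centrifuge. Fewer leukocytes and normally bright tumour cells point to physical loss, and there are two likely contributors:

- The force may be too low, because the same rpm gives a different g in another rotor. Check whether each dial shows rpm or RCF, then match your usual force, typically 300 to 400 g for 5 to 10 minutes. RCF is 1.118 × radius in mm × (rpm/1000) squared.
- A fixed-angle rotor smears cells up the outer wall, where they're easily aspirated. Mark that side, pipette from the opposite one, leave 50 to 100 µL behind and rinse the wall when resuspending. Use a gentle brake and buffer containing 0.5% BSA.

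The simplest fix is to borrow a swing-out centrifuge. This week, run matched 200-cell spikes with your current setup, the corrected fixed-angle spin and the swing-out. Keep the wash supernatants and respin them in the swing-out, since finding the missing cells there confirms the cause. Also put one spike straight onto a slide to check your input.

Aim for two or three runs near 75% by Tuesday, then use exactly that setup on Thursday. If recovery stays low, count cells after lysis, depletion and washing to locate the loss, and move the patient's draw if you can.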